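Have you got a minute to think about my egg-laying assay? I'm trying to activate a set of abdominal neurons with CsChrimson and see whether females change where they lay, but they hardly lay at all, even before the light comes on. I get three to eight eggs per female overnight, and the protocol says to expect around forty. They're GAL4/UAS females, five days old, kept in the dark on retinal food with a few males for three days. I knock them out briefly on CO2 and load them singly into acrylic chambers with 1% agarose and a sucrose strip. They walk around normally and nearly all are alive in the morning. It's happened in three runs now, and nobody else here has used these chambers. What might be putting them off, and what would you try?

My best bet is that the females are short of protein, since retinal food alone may not support heavy laying. I'd work through these in order:

1. Give them wet yeast paste containing your usual retinal (typically 0.2 to 0.4 mM) for three or four days before testing.
2. Make sure they have mated, because darkness and few males can leave virgins. Use equal numbers of males, or mate them in the light before starting retinal.
3. Make the chambers more inviting. Try fresh 0.5 to 0.7% agarose with a little grape juice or vinegar throughout, at 25°C in a humid box. Females can avoid sucrose in small chambers, so leave a plain area. Wash and air new acrylic.
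4. Load by aspirator, or allow a day after CO2, which can delay laying.

For a quick diagnosis, split sisters between your chambers and individual yeasted food vials overnight. Good laying only in vials points to the chambers. If both are poor, dissect a few: small ovaries suggest nutrition, while retained mature eggs and no stored sperm indicate failed mating.

Include parental controls and females without retinal. If only retinal-fed GAL4/UAS females hold their eggs, suspect stray light activating CsChrimson, and cover any indicator LEDs. Once they're well fed, a day without a suitable laying surface usually boosts numbers further.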